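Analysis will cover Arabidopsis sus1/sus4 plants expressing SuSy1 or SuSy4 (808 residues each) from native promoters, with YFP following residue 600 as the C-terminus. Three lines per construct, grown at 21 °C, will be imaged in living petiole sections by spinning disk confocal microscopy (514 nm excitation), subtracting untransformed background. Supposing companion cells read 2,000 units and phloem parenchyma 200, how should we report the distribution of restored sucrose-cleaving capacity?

Fluorescence can stand in for sucrose-cleaving capacity only if the tagged proteins are working enzymes, so we first need to consider whether these fusions can function. YFP added to the end of a complete protein is often tolerated. Here, however, YFP follows residue 600 and forms the C-terminus, so residues 601 to 808, about a quarter of each enzyme, are absent.

That missing stretch is essential. Sucrose synthase is a GT-B glycosyltransferase whose active site lies in the cleft between two domains. Ending the chain at residue 600 removes much of the domain that binds UDP, including the conserved glutamate-containing motif needed for catalysis. Both fusions should therefore be inactive. YFP folds independently and can still fluoresce, so a bright signal offers no reassurance. Agreement among three lines would not help either, because all carry the same deletion. Nor would healthy growth demonstrate rescue, since sus1/sus4 plants look essentially normal in well-aerated conditions.

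The readings of 2,000 and 200 units show that background-corrected fusion fluorescence is ten times higher in companion cells than in phloem parenchyma. This is consistent with stronger promoter activity in companion cells, but truncation may alter folding, turnover and localisation, so the ratio need not match that of the native proteins. Any sucrose cleavage in these cells would come from the remaining SuSy isoforms and invertases.

To address restoration, we would rebuild both constructs with all 808 residues and compare sucrose synthase activity in the new lines, the untransformed double mutant and wild type, using in situ activity staining to locate it.

For the present lines, we will report a tenfold enrichment of truncated SuSy–YFP fluorescence in companion cells, with no restored sucrose-cleaving capacity expected in either cell type.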